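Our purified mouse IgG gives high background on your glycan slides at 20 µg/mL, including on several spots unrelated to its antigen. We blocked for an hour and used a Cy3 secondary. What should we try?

Start by spinning the antibody at about 16,000 g for ten minutes and titrating it at 20, 5, 1 and 0.2 µg/mL, with a secondary-only well on the same slide. The likeliest problem is too much antibody, perhaps with some aggregate, and a good binder should keep its antigen signal as the background drops away. An hour of blocking is normally enough.

The pattern will tell you what to do next:

- If the extra spots fade well before the antigen does, use the lowest concentration that gives a strong, unsaturated signal.
- If you see speckles, or the stock has been repeatedly thawed in plain buffer or left even a few minutes in elution acid, suspect damaged antibody. Compare a never-frozen, promptly neutralized prep, since spinning won't remove soluble aggregates or sticky monomer, and analytical SEC can miss the damage. If that is cleaner, freeze future stocks in single-use aliquots with 0.2 M trehalose or 1% BSA to limit freezing damage.
- If the secondary-only well lights up, reduce it to about 0.5 to 1 µg/mL or switch to a cross-adsorbed, Fc-specific one. Scan an unstained slide too, because some printed spots fluoresce in the Cy3 channel. A Cy5 or Alexa Fluor 647 secondary helps with that.
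- If there is haze between spots, look at the buffers and washing. Block with 3% high-purity BSA, dilute both antibodies in 1% BSA with 0.05% Tween 20, and wash four times for five minutes after each. Never let the wells dry between steps, and avoid milk and serum, which contain competing glycans.

If the unwanted spots are mostly sulfated or otherwise acidic, try 300 mM NaCl to weaken charge interactions, checking that the antigen signal survives. An isotype control at the same concentration, ideally purified and stored the same way, will help separate an assay or handling problem from a sticky clone. If the antibody came from ascites, other mouse antibodies may have copurified, so try material from serum-free culture.

Should the same spots persist at low concentration with fresh, SEC-purified antibody, treat them as possible real cross-reactivity. Look for a shared terminal sugar or linker, and confirm by ELISA or competition with soluble glycan.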